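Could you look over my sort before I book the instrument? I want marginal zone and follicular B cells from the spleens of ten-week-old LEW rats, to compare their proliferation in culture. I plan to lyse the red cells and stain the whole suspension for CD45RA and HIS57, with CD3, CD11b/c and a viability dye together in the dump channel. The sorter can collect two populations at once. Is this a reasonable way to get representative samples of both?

Most people would gate out the dump channel, take the CD45RA-positive cells and split them by HIS57, and that is the right approach here.

Rat B-cell sorts run into trouble when anti-CD4 is used to remove T cells. In LEW spleen, most marginal zone B cells carry surface CD4, and nearly half are as bright as CD4 T cells, so a dump containing that antibody discards roughly half of the subset or more. Your dump identifies T cells by CD3 and myeloid cells by CD11b/c, and you have no depletion step before it. Nothing in your procedure selects cells by their CD4, so you can proceed as planned.

1. Dissociate each spleen gently into cold buffer, lyse the red cells, wash, filter and count.
2. Block Fc receptors and stain with your titrated antibodies, keeping the cells cold and away from light. Add the viability dye according to its instructions.
3. Prepare the usual unstained and single-color controls, and set compensation.
4. Gate lymphocytes by scatter, leaving room for the slightly larger marginal zone cells, and exclude doublets.
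5. Keep the dump-negative events, and select the CD45RA-positive cells among them.
6. Collect the HIS57-bright cells as your marginal zone fraction and the main HIS57-negative to dim population as your follicular fraction. Leave a small gap between the two gates.
7. Sort in purity mode into chilled tubes containing medium with serum, and rerun a little of each fraction as you would after any sort.
8. Wash both fractions, count the live cells and plate them at the same density, with stimulated and unstimulated wells for each.

Keep each rat's cells separate so that the animals serve as your biological replicates. Your panel suits the job as written, so go ahead and book the sorter.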